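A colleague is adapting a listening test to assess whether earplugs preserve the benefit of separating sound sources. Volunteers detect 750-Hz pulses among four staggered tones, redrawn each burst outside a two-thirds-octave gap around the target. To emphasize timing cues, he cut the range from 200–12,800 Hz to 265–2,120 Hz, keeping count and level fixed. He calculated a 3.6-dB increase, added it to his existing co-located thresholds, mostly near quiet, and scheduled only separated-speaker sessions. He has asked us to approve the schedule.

Measure the co-located thresholds again with the narrow masker, and prepare for a rise of about 20 dB. His arithmetic, 10 log10(5.33/2.33), correctly describes the added energy near the target. However, detection among sparse random tones also depends on hearing the target as separate. That is often easy with a broad range and much harder when all the tones fall within three octaves around it. Masking can then be as strong as if the gap were occupied.

The revised schedule should follow these steps.

1. Obtain quiet thresholds with and without earplugs, and subtract them from the corresponding masked thresholds. Volunteers near quiet could worsen greatly, while those already heavily masked may barely move, reducing the spread.
2. Measure an energetic reference with four tones within a third of an octave of 750 Hz, at the same level and timing. Take it as the first estimate of each narrow-range, co-located threshold.
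3. Set staircase starts and limits from that reference. Before it is available, allow the extra 20 dB within safe exposure limits.
4. Interleave broad and narrow ranges in every volunteer. Include a condition matched in tones per octave to distinguish bandwidth from density.
5. Calculate spatial release as co-located minus separated threshold, within each range and earplug condition.
6. Inspect individual baselines before interpreting small release. Someone near quiet has almost no masking to remove, although strong masking does not guarantee a benefit.

The new baseline matters most. If his calculated value is 15 dB too low, release will be understated by 15 dB, and he could blame the earplugs for a benefit lost in the subtraction.

The 20-dB allowance has thin support and may partly reflect practice and listener differences. His interleaved measurements should replace it as they arrive.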